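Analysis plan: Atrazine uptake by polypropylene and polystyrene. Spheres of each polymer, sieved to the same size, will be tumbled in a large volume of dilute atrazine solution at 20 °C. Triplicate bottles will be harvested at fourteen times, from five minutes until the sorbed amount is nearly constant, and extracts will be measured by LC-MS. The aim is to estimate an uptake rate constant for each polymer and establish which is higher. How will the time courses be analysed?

The conventional first choice is q = qe[1 − exp(−kt)], which we will fit only as a reference. Organics can enter both polymers with a fast rise before slower uptake. That equation then blends the two timescales, often doubling k relative to the slow-phase estimate and sometimes raising it tenfold, so the polymers could swap places.

Every curve will therefore receive two refits. The first, q = qe − (qe − q0)exp(−kt), will have q0 free and the (0,0) point excluded, since retaining the origin leaves most of a large discrepancy. The second will be run even when q0 is small: dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from q(0) = 0. Here qe is equilibrium uptake, r0 the initial rate and τ the transient's relaxation time.

We will examine early and late residuals and sensitivity to starting values, giving a range where the models cannot be distinguished. The reference fit will stand if both refits leave k similar and neither is clearly better. Otherwise, fast and slow phases will be reported separately. One polymer will be declared faster only if it leads under both refits.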